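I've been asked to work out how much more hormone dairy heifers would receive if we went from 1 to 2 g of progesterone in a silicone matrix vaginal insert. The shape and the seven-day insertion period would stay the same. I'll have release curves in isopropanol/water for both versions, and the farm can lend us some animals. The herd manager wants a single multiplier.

I could simply divide one solvent curve by the other, but that tells me what the inserts give up to a liquid that dissolves progesterone easily.

Women's silicone rings show how this goes wrong. At a fixed size and about 18 days of wear, quadrupling progesterone from 375 mg hardly alters release, while the solvent figure roughly triples. I can't assume heifers behave alike. If they do, though, my multiplier would promise hormone that ends up in the bin.

So I need used inserts, a few of each strength, all left in for seven days. I'll extract each one and calculate release as starting content minus residue. Both strengths must still hold plenty, or I'd just be measuring which ran out first.

Then I'll divide mean release at 2 g by that at 1 g. Agreement with the solvent ratio lets me scale within this range. A value near one, despite separated solvent curves, means anchoring each strength to its own used inserts. Anything between calls for that plus a third strength.

I'll request the heifers today and quote the multiplier after the assays.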